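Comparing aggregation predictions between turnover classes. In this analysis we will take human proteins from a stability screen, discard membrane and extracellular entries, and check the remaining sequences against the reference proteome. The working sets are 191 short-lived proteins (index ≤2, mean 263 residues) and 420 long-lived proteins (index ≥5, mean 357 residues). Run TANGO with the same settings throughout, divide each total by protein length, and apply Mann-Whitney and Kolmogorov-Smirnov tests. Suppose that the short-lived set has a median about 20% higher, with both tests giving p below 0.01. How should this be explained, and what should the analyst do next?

Length is the first alternative to consider, since dividing by it need not remove every dependence on size. However, the long-lived proteins are only about 1.36 times longer on average. To produce the whole difference, the score per residue would have to fall by roughly a third with each doubling of length. TANGO scores short local segments, so such a steep trend is unlikely, although a smaller contribution is possible.

Unannotated transmembrane segments or signal peptides are another concern, because they score highly and can destabilise mislocalised proteins. After the stated filtering, a few stragglers would inflate the mean but barely move the median or ranks. A substantial fraction of the short-lived set would have to be misclassified.

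The likeliest reading is therefore that these short-lived proteins have a modestly higher density of predicted aggregation-prone sequence. Rapid turnover may relax selection against such segments, or exposed hydrophobic segments may themselves promote degradation. This comparison cannot separate those explanations or demonstrate aggregation in cells, and the two tests are not independent confirmations.

The analyst should report the association with an interval for the effect, then check it in length-matched sets and examine disorder, hydrophobicity and abundance. Mutating high-scoring segments in selected proteins and measuring half-life and solubility would test causation.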